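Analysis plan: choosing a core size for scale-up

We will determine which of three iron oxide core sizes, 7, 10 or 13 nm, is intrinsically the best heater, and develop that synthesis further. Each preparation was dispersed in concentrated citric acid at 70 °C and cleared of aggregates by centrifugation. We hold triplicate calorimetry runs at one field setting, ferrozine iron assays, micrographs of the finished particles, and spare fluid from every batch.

The ranking will use watts per gram of magnetic oxide. Our dispersion step can convert around half the iron to dissolved or ultrasmall species that register in the assay yet release almost no heat. That share may differ between batches, so a ranking by total iron could select the core that best survived the acid.

Each fluid will be measured frozen, at 250 K, in fields up to 5 T. After removal of the diamagnetic background, the zero-field intercept of a high-field linear fit will give the spontaneous moment, m₀. Concentration follows as c = m₀/(σ × aliquot volume). We will use a bare-core magnetization σ of about 50 A·m²/kg at 7 nm, and size-matched values for the others. The endpoint is heating power, corrected for background and losses, divided by (c × heated volume).

For every batch we will tabulate F = 0.70c/(assayed iron concentration). Citrate-free controls should give F near one; otherwise we will review σ and the calibrations.

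Because the endpoint scales with σ, we will name a winner only if its lead exceeds the propagated uncertainty.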